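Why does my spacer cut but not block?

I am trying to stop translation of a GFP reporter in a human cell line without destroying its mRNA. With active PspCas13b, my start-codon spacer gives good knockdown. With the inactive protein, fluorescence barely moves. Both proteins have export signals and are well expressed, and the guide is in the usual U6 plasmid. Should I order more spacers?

Best answer: Keep that spacer and change how you express it. U6 guides mostly remain in the nucleus, and exporting the protein does not fix this. A small cytoplasmic supply may support cleavage, but blocking requires complexes to stay on the message. Expect anything from no repression to partial repression with U6.

Build a U1 cassette so the guide is capped and exported. In order, you need about 400 bp of human U1 promoter, adenosine as the first transcribed base, your 30-nucleotide spacer, the direct repeat, about ten nucleotides of native U1 downstream region, and the U1 3′ box. Keep none of the snRNA body, including stem-loop 4 and the Sm site. The Sm site would bring your guide back into the nucleus. You need no other terminator.

Use the same inactive protein and run both promoters side by side, normalising each to its own non-targeting guide. Blocking evidence is limited to PspCas13b in transient transfections, mostly with reporters, so measure the improvement on your own target.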